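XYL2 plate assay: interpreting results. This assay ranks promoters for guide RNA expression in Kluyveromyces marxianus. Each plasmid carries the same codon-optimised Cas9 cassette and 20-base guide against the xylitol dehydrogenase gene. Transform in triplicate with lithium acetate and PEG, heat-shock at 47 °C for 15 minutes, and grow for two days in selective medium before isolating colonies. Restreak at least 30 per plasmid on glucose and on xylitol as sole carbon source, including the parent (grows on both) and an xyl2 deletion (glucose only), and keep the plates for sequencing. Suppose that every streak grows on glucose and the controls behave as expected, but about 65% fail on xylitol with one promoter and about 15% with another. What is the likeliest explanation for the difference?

Growth on xylitol requires xylitol dehydrogenase to oxidise it to xylulose, whereas growth on glucose does not. When Cas9 cuts XYL2, repair by non-homologous end joining, which is very active in K. marxianus, can leave small insertions or deletions that inactivate the gene. The resulting colony behaves like the deletion control.

Could transformation, or the burden of expressing Cas9 and a guide, stop growth on xylitol without any cutting? To explain this result, that stress would have to abolish growth on one carbon source, spare growth on glucose, and do so far more often with one promoter. Both groups received the same heat shock and Cas9 cassette, and the cells have been through two days of outgrowth and colony formation since transformation. A general burden would tend to slow growth on both media, yet every streak grows on glucose. Stress is therefore an implausible source of a 50-percentage-point gap. The guide sequence is also identical, so the plasmids do not differ in what they target.

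The fraction of streaks that grow only on glucose can thus be read as the frequency of functional XYL2 disruption. With 30 colonies per plasmid, the figures correspond to roughly 20 failures against 4 or 5, a difference well beyond ordinary sampling variation, although each percentage is approximate. Sequencing from the saved plates will identify the particular mutations at the cut site.

The likeliest explanation is that the first promoter supplies more functional guide RNA, so that Cas9 disrupts XYL2 in about 65% of colonies compared with about 15%. Rank it as the better promoter for editing.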